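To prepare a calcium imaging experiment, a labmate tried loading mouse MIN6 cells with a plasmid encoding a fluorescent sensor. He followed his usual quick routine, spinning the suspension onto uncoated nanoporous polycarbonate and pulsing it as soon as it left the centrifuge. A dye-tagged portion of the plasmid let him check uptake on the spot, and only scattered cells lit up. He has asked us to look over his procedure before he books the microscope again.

Most people would spin harder or turn up the voltage, but neither makes the plastic more adhesive. Cells pulsed this soon probably seal the pores only if they attach quickly. He should first try membranes carrying about 12 nm of alumina, applied by atomic layer deposition at 90 °C. In INS-1 cells, alumina delivers far more plasmid than bare, PVP-coated or fibronectin-coated polycarbonate. That may not carry over to MIN6, so he should compare immediate dye uptake on alumina and uncoated membranes, leaving timing and pulses unchanged.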